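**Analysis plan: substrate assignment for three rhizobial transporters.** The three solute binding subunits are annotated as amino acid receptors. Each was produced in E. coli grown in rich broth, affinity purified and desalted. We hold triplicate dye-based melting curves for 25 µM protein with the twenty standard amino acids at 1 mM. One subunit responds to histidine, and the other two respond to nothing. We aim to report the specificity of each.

Both unresponsive subunits will be classed as unresolved. Retained host metabolites can completely hide a shift of roughly 10 °C, even with millimolar ligand and despite equilibrium predictions.

We will dialyse the proteins against four successive, strongly agitated buffer changes, because rebinding can defeat a single exchange. We will then repeat the identical panel before adding compounds. Assignments will rest on this second screen, with shifts of about 2 °C or more checked by titration calorimetry. How often carryover explains negatives is unknown, so we will report results before and after dialysis.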